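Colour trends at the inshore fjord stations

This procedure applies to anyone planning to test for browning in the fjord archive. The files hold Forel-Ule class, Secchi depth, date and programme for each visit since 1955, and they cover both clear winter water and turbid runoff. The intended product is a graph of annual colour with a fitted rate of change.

Count how many turbid samples reach class 12 each year before fitting anything. Sparse coastal evidence shows that classes 12-21 can be absent for years, and a line across that boundary may mistake a method change for browning.

1. Delete values outside 1-21. This cleans the file but cannot reveal the gap.
2. Tabulate by year and programme the visits with Secchi depth of 2 m or less, and those among them reaching class 12. Clear seawater is uninformative because it isn't expected to score so high.
3. Mark when high classes become regular, since isolated readings don't establish routine use. If they occur throughout, fit as usual.
4. For a gap despite many turbid visits, consult equipment records. Either a seldom-used Ule set or greener water could explain it, and silent logs decide nothing.
5. If it stays unexplained, label the trend unresolved. Secchi depth can stand in for clarity only, and whole-metre readings may hide change. For the colour graph, show fits with and without the entire period, because exclusion could remove real change.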